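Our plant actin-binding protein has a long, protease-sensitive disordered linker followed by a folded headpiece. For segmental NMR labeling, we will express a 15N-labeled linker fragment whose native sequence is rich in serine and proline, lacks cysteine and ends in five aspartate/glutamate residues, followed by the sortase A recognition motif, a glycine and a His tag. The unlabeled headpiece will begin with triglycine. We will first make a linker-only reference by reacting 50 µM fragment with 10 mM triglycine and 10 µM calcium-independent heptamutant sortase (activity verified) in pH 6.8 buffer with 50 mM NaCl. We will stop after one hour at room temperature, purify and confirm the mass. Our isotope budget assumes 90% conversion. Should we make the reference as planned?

Reaching 90% conversion requires a favorable equilibrium, little side reaction and sufficient speed. Triglycine is in 200-fold excess, which should drive the reversible exchange well past 90% and outcompete hydrolysis of the acyl-enzyme. The heptamutant needs no calcium, the fragment cannot form disulfides, and the glycine after the motif provides a suitable leaving sequence. Proteolysis is possible, but the short incubation limits it and the mass check would reveal clipping.

That leaves speed. Each enzyme needs only about five turnovers, but sortase binds its motif weakly, so 50 µM substrate is probably well below saturation. Treating the reaction as first order, 90% conversion in 3,600 seconds with 10 µM enzyme requires an effective catalytic efficiency of about 64 M⁻¹ s⁻¹. That is plausible for a good substrate, although room temperature and pH 6.8 reduce the margin. At one third of that efficiency, conversion would be only about 54%.

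Whether this fragment is a good substrate is unknown. Disorder should keep the motif exposed, but five consecutive acidic residues lie immediately before it. They will be largely charged at pH 6.8, and 50 mM NaCl gives a screening length of roughly 1.4 nm, so their charge will be felt at the enzyme surface. They could favor unproductive binding or interact with the partly protonated His tag across the motif. Slowing is not certain, but verified enzyme activity does not exclude it for this sequence.

The planned analysis would not protect the budget. A half-completed reaction gives the same purified product mass as a complete one, and the shortfall would emerge only after labeled material had been committed.

The labeled reference should therefore wait for one small time course with unlabeled fragment under the exact planned conditions, quantifying substrate and product in the crude mixture. The preparation can then use the time shown to give 90% intact product. If that level is never reached, a short glycine spacer before the motif is the change to test before spending isotope.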